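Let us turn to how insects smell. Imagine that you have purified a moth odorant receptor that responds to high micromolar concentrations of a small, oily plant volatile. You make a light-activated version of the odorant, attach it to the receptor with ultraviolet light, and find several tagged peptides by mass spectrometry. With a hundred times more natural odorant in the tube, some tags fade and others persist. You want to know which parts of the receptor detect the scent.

It is tempting to cross out the persistent tags. But competition depends on each molecule's concentration divided by its dissociation constant. If your probe binds a hundred times more tightly, a hundredfold excess of odorant merely draws level, and at least half the labeling remains. A roomy cavity might even hold both. Fading therefore earns a site priority, while persistence leaves the question open.

So gather a second kind of evidence. Vary the probe across its active range and plot the fraction of each peptide tagged. An early plateau suggests a pocket, whereas a straight line sends the site to the bottom. Repeat the competition with very little probe. If a saturable tag still persists, pursue it when a structure, simulation or functional result points there too.

Then model both molecules in the activated receptor, remembering that the odorant may sit a helical turn or two from the tag. We have little evidence on how often persistent tags mark real sites, so mutate the cavity lining and check both basal activity and odor response.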